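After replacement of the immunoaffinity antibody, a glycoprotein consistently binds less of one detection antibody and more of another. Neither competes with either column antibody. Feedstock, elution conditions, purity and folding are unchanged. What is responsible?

Most likely, the two column antibodies select different glycoforms. If either one's binding depends on a nearby glycan, swapping it changes the mixture you recover without altering purity or folding. Detection antibodies whose epitopes are masked or favoured by particular glycans then shift in opposite directions. No competition is needed, because the column selects whole molecules, which can also differ in glycosylation far from its own epitope.

Less likely, the columns select variants differing in proteolytic processing, another modification or oligomeric state. Leached antibody is a poor fit, given the lack of competition and unchanged purity.

The quickest check is to assay feedstock, flow-through and eluate from both columns with both detection antibodies. Selection should shift the signal ratio in opposite directions in eluate and flow-through. If the flow-through contains no target, strip the resin to look for a retained population. Match the eluates by protein concentration, since binding of a third antibody may have shifted too.

Then treat both eluates with sialidase and, separately, PNGase F, alongside mock digests, confirming digestion by lectin blot or gel shift. Converging reactivity implicates glycans. Locate the differences by glycopeptide LC-MS, as an overall glycan profile can hide changes at individual sites. If the difference survives complete digestion, use LC-MS peptide mapping and size exclusion to look for the other variants.

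To recover the original mixture, return to the old antibody. If the new one is letting some forms escape, a lower load and longer contact time may suffice. Bear in mind that the old column could be the biased one, so use the feedstock as your reference.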